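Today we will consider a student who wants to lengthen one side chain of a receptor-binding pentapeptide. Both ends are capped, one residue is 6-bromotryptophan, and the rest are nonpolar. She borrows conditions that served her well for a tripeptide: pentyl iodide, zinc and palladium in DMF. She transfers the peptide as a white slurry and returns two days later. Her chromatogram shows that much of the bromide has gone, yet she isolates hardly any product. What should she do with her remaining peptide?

She should change the solvent. Hydrophobic peptides can dissolve poorly in DMF, and their Negishi couplings then tend to stall and replace bromine with hydrogen. Disappearing bromide can therefore disguise a failure, and she cannot count on heat or more reagent to fix it.

DMSO dissolves such peptides, and the coupling tolerates it. It serves best as the smaller part of a mixture, perhaps because it binds the metals. Have her try three volumes of DMF to two of DMSO and inspect the liquid at her working concentration. Three to one can also succeed, even with a little solid left. These ratios come from just one peptide, without a matched DMF control, so she should try both in small vials if she can spare the material.

Next comes the zinc. She stirs it in 2% aqueous HCl for about four minutes and quickly washes it with water, ethanol, acetone and dry ether. She dries it for an hour under vacuum at 100 °C, stores it under argon, and dries it another 30 minutes before use. Meanwhile, she degasses the peptide in the anhydrous solvent mixture with argon for 30 minutes.

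Into an argon-filled vial go 4.4 equivalents of zinc and 10 mol% Pd(amphos)2Cl2, followed by solvent, four equivalents of iodide and, last, the peptide. After a five-minute purge, she seals it and stirs vigorously at 40 °C for 24–48 hours. She then cools, centrifuges and purifies by reversed-phase HPLC, checking purity by NMR.

To judge the reaction, she integrates three LC-MS peaks at 220 nm: product, bromide and debrominated peptide, which lies 78 Da below the bromine-79 starting mass. She is looking for 80–90% product with less than 10% debromination. If she falls well short, she returns to solubility and dryness before adding anything.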